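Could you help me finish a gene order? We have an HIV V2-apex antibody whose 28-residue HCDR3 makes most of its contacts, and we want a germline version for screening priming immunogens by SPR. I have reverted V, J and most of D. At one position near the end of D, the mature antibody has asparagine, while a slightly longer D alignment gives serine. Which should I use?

Junctions arise through trimming and nucleotide addition, so vaccinees make their own, and their usual residue may be neither of yours. Your construct should represent their precursors.

Search deep heavy-chain repertoires from several unexposed people for your reverted pattern, from the D motif through the end of HCDR3. Preserve spacing, make the disputed position a wildcard, and leave the V-D junction free. Tally all twenty residues, counting each clonotype once per donor. Order the most frequent, even if it weakens binding. If it doesn't recur across donors, report the choice as uncertain.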